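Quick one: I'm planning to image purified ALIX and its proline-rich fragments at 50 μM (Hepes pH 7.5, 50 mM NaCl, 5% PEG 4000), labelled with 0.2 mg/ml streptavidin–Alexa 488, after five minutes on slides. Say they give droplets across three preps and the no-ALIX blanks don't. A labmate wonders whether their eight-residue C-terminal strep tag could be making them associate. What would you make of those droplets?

I'd read them as condensates that ALIX and its proline-rich fragments form under those conditions. The tag is an unlikely cause.

To drive condensation, it would need to supply several contacts per molecule or oligomerise strongly. Strep-tag II is a short, soluble peptide with just two aromatic residues and little tendency to bind itself. ALIX's proline-rich domain is about 165 disordered residues with many tyrosines, just the sort of sequence that condenses at 50 μM in low salt with PEG.

The tag's one real route to linking proteins is through your label, since streptavidin has four binding sites. At 0.2 mg/ml you have roughly 4 μM tetramer, or 15 μM sites, and ordinary streptavidin binds the tag weakly, with a Kd in the tens of micromolar. I'd estimate that only 10–20% of your protein is bound at any moment, in small, rapidly exchanging complexes. With one tag per chain, those complexes can't join into a network unless the ALIX sequences also stick to each other. The label could lower the concentration at which droplets appear, so use unlabelled protein in brightfield if you later measure that threshold.

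If the droplets are round and fuse on contact in all three preps, with clear blanks, report that these proteins phase separate at 50 μM in 50 mM NaCl and 5% PEG, and state the tag and label in your methods.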